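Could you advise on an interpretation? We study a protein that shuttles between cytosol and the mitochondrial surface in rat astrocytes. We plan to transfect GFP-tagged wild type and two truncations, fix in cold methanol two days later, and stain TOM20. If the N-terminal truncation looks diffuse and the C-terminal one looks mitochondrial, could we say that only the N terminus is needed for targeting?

Both halves of that claim depend on loosely held material staying put during solvent treatment. While a specimen is being immobilized, its contents can shift or escape, and the resulting pattern may be reproducible without being native. X-ray work has a comparable trap, in which embedding muscle in resin shrinks the filament lattice and can abolish collagen's peaks, the latter still unexplained.

Your diffuse construct might bind mitochondria in life and lose its hold in methanol. Your apparently normal one might be mostly cytosolic, with just a bound trace left to see. Both errors can occur with Golgi proteins, the second probably through extraction, and one dispersed mutant doesn't show that the others are faithfully reported. You could have the domains backwards. Evidence from different labs is mixed, so treat this as a possibility to test in astrocytes.

Call neither end required or dispensable until you have measured the mitochondrial fraction of fluorescence in living cells. Match expression near endogenous levels, add a far-red mitochondrial dye, and collect unsaturated confocal images at 37°C. Sum background-corrected GFP within the dye's mask and divide by the cell's total. Compare 20–30 cells per construct with wild type over independent transfections, then set those values beside your methanol results.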